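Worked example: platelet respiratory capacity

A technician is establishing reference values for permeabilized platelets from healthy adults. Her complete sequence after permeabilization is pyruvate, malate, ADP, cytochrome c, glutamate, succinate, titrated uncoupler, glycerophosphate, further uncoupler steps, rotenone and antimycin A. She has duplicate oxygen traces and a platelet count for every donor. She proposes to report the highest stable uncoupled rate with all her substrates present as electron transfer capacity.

An extra fuel can make such a reading too low when that fuel is octanoylcarnitine. Limited evidence indicates that, at 0.5 mM, it can depress uncoupled respiration on NADH-linked substrates in permeabilized platelets and mononuclear cells. This sequence contains none. Its late substrate is glycerophosphate, and the technician can proceed as she proposes.

First, she locates the plateau after glycerophosphate and the second uncoupler titration, before rotenone. This choice matters most, because platelets may need more uncoupler once glycerophosphate is present. Her sequence already allows for that. The correct interval is the highest steady one, where another small dose brings no further rise.

Second, she averages the flux over that interval and subtracts the rate remaining after antimycin A. This removes residual oxygen consumption. Dividing the corrected flux per millilitre by the number of platelets per millilitre in the chamber gives capacity per platelet.

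Third, she checks uncoupled capacity, E, against ADP-stimulated capacity, P. The substrates must match for this purpose, so she takes P after succinate and E after the first uncoupler titration, correcting both for the antimycin-resistant rate. She then calculates (E − P)/E. A modest reserve, very roughly a fifth, is plausible in platelets, although donors vary widely and this is no acceptance limit. An E clearly below P would prompt her to examine drift and uncoupler dosing.

Fourth, she compares the duplicates, including their rates after rotenone, when succinate and glycerophosphate support respiration. They should agree within the laboratory's usual repeatability. A low value in one chamber may mean that it received too little uncoupler.

Finally, she averages the acceptable duplicates and reports the result as electron transfer capacity with pyruvate, malate, glutamate, succinate and glycerophosphate. Naming the substrates lets other laboratories compare like with like. Her existing recordings provide everything this endpoint requires.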